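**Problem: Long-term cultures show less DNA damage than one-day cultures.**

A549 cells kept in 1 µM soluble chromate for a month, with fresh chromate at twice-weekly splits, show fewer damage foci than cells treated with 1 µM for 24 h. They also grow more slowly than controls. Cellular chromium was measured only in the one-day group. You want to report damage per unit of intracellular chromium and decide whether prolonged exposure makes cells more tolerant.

**Possible cause:** The long-term cells may simply contain less chromium. Their burden can stabilise at around a third of the one-day value, even with repeated dosing and slowed growth. Borrowing the 24 h value could understate damage per unit chromium about threefold. Projecting an accumulation plateau could make that about sixfold, creating apparent tolerance.

**Remedy:** Measure the chronic burden before interpreting the foci. If no cultures remain, repeat the exposure for at least two weeks and confirm a plateau with weekly readings. Hold density, medium volume and time after dosing fixed. Express chromium as amount / (cell count × mean cell volume), less untreated background.

Estimate a matching acute dose as 1 µM × chronic burden / one-day burden. Bracket it, for example with 0.1, 0.2, 0.35, 0.5 and 1 µM, at the chronic harvest density. Repeat the damage assay at the interpolated dose, verifying chromium in sister cultures. Consider tolerance only if the difference persists.

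**Limits:** The size of the drop is not well established. Do not transfer it to other lines, feeding schedules, nondividing cells or particulate chromates.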